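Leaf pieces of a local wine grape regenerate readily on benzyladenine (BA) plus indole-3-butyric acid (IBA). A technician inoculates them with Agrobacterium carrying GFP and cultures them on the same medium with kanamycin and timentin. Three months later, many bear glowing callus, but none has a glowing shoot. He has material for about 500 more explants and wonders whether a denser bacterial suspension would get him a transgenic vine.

**1. Are more bacteria likely to help?**

Probably not, because persistent fluorescence shows that cells are being transformed. Shoot formation is failing. Infected cells under selection may need different hormones from healthy leaves, and raising IBA may achieve nothing because auxins are not interchangeable.

**2. What should he change?**

He should test another auxin on inoculated explants under selection. With limited leaves, he can combine 2.5 mg/L BA with indole-3-acetic acid at 0.3, 0.4 and 0.5 mg/L, keeping a small IBA control. The steps are fine because the useful range can be narrow. Each combination must continue from preculture through shoot formation. At a 2% success rate, 3/0.02, or 150 explants per dose, gives a 95% chance of at least one shoot. These should span four or more plates and several infections.

**3. How should he judge the outcome?**

He should count independent fluorescent shoots per inoculated explant, expect many to fail before rooting, and confirm survivors by transgene PCR, negative vir PCR and Southern blotting. Support for 0.4 mg/L as the best dose is slight, so his own counts should decide.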